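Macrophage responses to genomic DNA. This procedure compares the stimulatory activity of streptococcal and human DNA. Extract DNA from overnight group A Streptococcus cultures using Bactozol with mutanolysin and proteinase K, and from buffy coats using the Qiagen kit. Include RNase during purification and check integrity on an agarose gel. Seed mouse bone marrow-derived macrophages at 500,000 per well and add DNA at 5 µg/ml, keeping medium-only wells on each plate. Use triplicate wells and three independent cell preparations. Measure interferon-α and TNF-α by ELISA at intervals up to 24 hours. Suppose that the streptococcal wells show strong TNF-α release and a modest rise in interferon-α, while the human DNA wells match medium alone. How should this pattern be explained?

Let's start with what these extractions were built for: supplying DNA for PCR, digestion and cloning. That requires removing enzyme inhibitors, but not everything a macrophage can sense. Buffy coat brings no bacterial ligands with it, whereas streptococci bring lipoproteins, lipoteichoic acid and a thick wall. Our human sample therefore cannot control for bacterial carryover, and the gel would not show it.

How much would matter? Roughly 0.1 percent by mass would give us 5 ng/ml, enough for a potent lipopeptide to induce TNF-α, though far too little for most wall fragments. Mutanolysin and proteinase K break up the wall and proteins, and detergent extraction and alcohol washes should remove most of the lipid-bearing remnants. Some contribution to TNF-α remains credible. However, TLR2 ligands are generally poor inducers of interferon-α, so carryover explains the whole pattern less well than a nucleic acid does. Bacterial RNA could supply that signal, but we have treated with RNase.

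We should also ask whether streptococcal DNA has the property that makes the familiar E. coli DNA stimulatory. It is more AT-rich and so has fewer CpG motifs, but it still carries plenty of unmethylated ones. Human DNA is CpG-depleted and mostly methylated at the remaining sites. Mouse macrophages express TLR9, and 5 µg/ml is within the usual active range for bacterial DNA. They also typically make TNF-α much more readily than interferon-α, so we need no contaminant to account for that balance.

Our likeliest explanation is that macrophages recognise unmethylated CpG motifs in streptococcal DNA through endosomal TLR9, while human DNA fails to trigger it. The receptor assignment is an inference from the pattern. Before attributing all the TNF-α to DNA, we would test a DNase-digested aliquot, expecting most activity to disappear, and use TLR9-deficient cells to confirm the receptor.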